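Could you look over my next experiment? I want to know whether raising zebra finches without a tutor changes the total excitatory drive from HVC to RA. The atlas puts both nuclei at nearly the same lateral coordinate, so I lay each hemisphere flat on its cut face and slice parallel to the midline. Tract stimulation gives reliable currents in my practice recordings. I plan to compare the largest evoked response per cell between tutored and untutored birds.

You chose your plane from the atlas positions, which say little about the route between the nuclei. Flat slices can sever many HVC axons while still responding reliably, understating total drive.

Build a slope of roughly 26° and attach each hemisphere by its cut face, dorsal edge lowest. Support for that angle is anecdotal, so first slice a few practice birds with one side flat and one tilted. Bigger maximal responses without bigger single-fiber responses indicate better preservation. If nothing improves, check the direction and try nearby angles. Then use one geometry for both rearing groups.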